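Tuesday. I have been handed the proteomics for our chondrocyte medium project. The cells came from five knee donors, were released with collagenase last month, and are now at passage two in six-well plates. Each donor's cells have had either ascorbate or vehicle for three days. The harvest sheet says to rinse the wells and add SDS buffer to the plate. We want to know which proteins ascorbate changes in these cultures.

My first thought is whether anything could change the cells between the state we care about and lysis. That happens when the target is the chondrocyte in the joint and living cells spend hours being digested out of cartilage. They mount a stress response, and neither hurrying nor blocking translation stops signaling or degradation. For that job I would put the tissue in 0.1% paraformaldehyde for 2 hours at 4°C before any enzyme, knowing it would still release cells and give around 7,000 proteins.

Here, though, the state we care about is the culture itself, and the SDS goes straight onto the plate. No digestion separates treatment from lysis. Last month's isolation is history shared by both arms, so fixative would have nothing to protect.

I will follow the sheet. I will rinse thoroughly with cold PBS, lyse in 5% SDS with protease inhibitors, and prepare tryptic peptides as usual. Then I will compare log2 intensities within donors, apply Benjamini-Hochberg correction, and describe the results as effects in cultured chondrocytes.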